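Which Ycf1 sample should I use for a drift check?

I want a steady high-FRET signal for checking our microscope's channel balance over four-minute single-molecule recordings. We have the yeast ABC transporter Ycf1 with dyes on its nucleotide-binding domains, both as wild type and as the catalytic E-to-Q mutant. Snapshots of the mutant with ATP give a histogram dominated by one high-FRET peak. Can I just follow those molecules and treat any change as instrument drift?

**Best answer:** Such histograms arise whenever molecules spend most of their time closed, even if they keep reopening. E-to-Q can hold TmrAB shut for tens of minutes, yet adds essentially nothing to MRP1's half-minute closures.

Test both your mutant and wild type plus 1 mM orthovanadate against untrapped wild type, all with Mg-ATP and substrate. Measure the closed fraction, which vanadate does not always make large, and closed dwells in long, low-power movies. Apply 1/τ_closed = 1/τ_observed − k_bleach. Use a trap only if it clearly outlasts the control. Keeping half closed for four minutes takes about 350 seconds.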